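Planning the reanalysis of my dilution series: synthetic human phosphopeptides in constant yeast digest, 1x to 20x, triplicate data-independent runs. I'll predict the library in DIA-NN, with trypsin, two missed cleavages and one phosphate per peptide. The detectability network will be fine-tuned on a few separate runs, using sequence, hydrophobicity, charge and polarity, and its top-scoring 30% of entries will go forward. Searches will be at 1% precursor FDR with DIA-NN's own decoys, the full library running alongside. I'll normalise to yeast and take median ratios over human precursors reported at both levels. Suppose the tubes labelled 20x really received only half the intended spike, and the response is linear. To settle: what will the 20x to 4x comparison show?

We can start with what is in the tubes. Half of 20x is 10x, and the 4x tubes are unchanged, so each human phosphopeptide has a true ratio of 10 to 4. The yeast is constant, so normalising to it corrects loading without removing that difference. Now we ask whether the analysis could bend it.

Keeping only the top 30% of the library could discard real phosphopeptides and favour those that ionise well. That changes which precursors we measure, but each is compared with itself, so its response factor cancels. We need enough yeast and human entries to survive for stable medians, and the full-library search will show what we lost.

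Could filtering also make the 1% FDR optimistic? DIA-NN builds its decoys from the library we supply, and the network is tuned on separate runs, so there is little room for leakage. Some miscalibration remains possible, and false human matches to constant yeast signal would have ratios near one. But they would need to make up a large share of the shared precursors to move the median much. Even several percent would barely shift it.

Lastly, requiring detection at both levels favours weak precursors that happened to read high at 4x, and background interference also compresses ratios. Both matter most near the detection limit. With a linear response, a modest fold change and a denominator well above the bottom of the series, we should see slight compression at most.

So the 20x to 4x comparison should show a median ratio of about 2.5, or 1.32 in log2, against the nominal 5, or 2.32. Yeast should sit at one, and the filtered and full libraries should agree closely despite different precursor counts. The shortfall will be plainly visible, with the tubes labelled 20x falling at the 10x position on the dilution line.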